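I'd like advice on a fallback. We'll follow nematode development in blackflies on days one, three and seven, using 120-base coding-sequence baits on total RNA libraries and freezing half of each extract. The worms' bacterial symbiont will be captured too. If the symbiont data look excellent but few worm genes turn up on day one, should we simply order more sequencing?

You'd be letting one target vouch for a separation performed on another. A method can be clean for the first and dirty for the second, in which case extra measurement mostly buys extra background.

A symbiont at 90% coding doesn't show that capture can replace poly(A) selection for the worm. From total RNA, plan for only 20-30% of worm-mapped reads to count, amid heavy multimapping rRNA. Day one, with the least worm material, would suffer most, so missed genes could seem to switch on later.

The reason is unknown, and not every lab sees it. Map your day-one reads to fly, worm and symbiont together, keeping multimappers, and tally rRNA. If it dominates, poly(A)-select the frozen halves from every time point and recapture the worm. Expect roughly 50% coding, and up to about sixfold less sequencing for equal counts. Leave the symbiont on total RNA.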